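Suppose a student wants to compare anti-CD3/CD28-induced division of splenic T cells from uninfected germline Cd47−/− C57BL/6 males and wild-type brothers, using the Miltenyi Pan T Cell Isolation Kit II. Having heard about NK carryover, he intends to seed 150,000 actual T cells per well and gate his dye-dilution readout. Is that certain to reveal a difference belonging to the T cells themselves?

**Why would 150,000 total cells per well fall short?**

Immature NK cells lack the markers that the kit depletes, and knockout isolates hold more, so the starting mixtures would differ. NK1.1+ cells also divide within two days, more so in knockout cultures, adding to an ungated signal.

**What will his correction reliably achieve?**

It equalizes T-cell input and excludes the contaminants' own division. He stains both genotypes for viability, CD3, CD4, CD8, NK1.1 and CD122 before labeling, then divides 150,000 by the CD3+ fraction. At 0.75, he would seed 200,000 live cells. He restains at harvest and analyzes NK1.1-negative CD4+ and CD8+ cells.

**Does that guarantee a difference intrinsic to T cells?**

No, because the contaminants stay in the well and could influence them. The correction suffices when carryover is low and alike. Otherwise he needs further-purified cells alongside, at equal T-cell numbers. Sorting CD4+ and CD8+ cells is worth trying first, as NK1.1 depletion removes NKT cells and spares NK1.1-negative precursors. Faced with unequal carryover, he should claim only the difference that outlasts purification.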